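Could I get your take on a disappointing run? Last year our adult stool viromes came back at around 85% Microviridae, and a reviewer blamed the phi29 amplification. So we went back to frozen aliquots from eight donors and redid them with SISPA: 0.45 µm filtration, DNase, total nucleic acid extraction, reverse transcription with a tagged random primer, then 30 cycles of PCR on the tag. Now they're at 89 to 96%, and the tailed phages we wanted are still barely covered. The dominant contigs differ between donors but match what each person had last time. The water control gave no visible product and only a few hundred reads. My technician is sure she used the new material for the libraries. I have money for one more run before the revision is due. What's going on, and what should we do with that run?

Most likely you swapped one ssDNA bias for another, as this form of SISPA can leave Microviridae as dominant as phi29 does. Reverse transcriptase also copies single-stranded DNA, so Microviridae probably get tagged readily, while the usual 65 °C step leaves tailed phage dsDNA largely unmelted and untagged. Without a cleanup, leftover tagged primer can supply the second tag in the PCR, so no separate second-strand step is needed. Thirty PCR cycles then widen the gap. The mechanism is unproven and the skew varies between labs, so check yours with the qPCR below.

The donors may also be truly rich in Microviridae. The clean blank and donor-specific contigs argue against contamination, and the same stools should give the same contigs, so I wouldn't doubt your technician.

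I'd spend the run on libraries made without preamplification.

- Use leftover unamplified extract, or re-extract 0.5 to 1 g of stool per donor, concentrating the filtrate if yields are low.
- Before committing, run qPCR for one dominant Microviridae contig and one tailed phage contig in two or three donors, comparing extract with SISPA product. A large jump in the ratio confirms amplification bias. A similar ratio points to real dominance or losses during enrichment, which you can check by spiking a known tailed phage into stool.
- Shear to about 350 bp and use a kit that captures both strand types, such as xGen ssDNA & Low-Input, with the fewest indexing cycles your input allows.
- Make a Nextera XT library from about 1 ng of each extract too. Tagmentation largely ignores ssDNA, so this should deliver tailed phages even if Microviridae really dominate. If you can afford only one prep, choose this one and limit your claims to dsDNA phages.
- Include an extraction blank and a known mix of M13 ssDNA and lambda DNA, and aim for about 10 million 2x150 pairs per stool library.

If particle DNA is too scarce, sequence bulk stool DNA more deeply, accepting that it includes prophages. Adding 95 °C denaturation and Klenow extension may improve SISPA, but I wouldn't stake the last run on it.

Tell the reviewer that both earlier methods can favor ssDNA, so their agreement doesn't show whether the dominance is real, and base your abundance claims on the new libraries.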